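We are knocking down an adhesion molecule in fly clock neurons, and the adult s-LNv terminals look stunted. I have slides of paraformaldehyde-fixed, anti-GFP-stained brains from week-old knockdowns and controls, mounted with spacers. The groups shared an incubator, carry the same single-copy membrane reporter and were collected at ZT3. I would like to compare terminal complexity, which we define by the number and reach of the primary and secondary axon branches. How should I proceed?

Most people would image the existing slides and run a Sholl analysis, and that is the right choice here. Fixed s-LNv preparations mislead when the question concerns the numerous fine filopodia on boutons. Those are lost despite good overall preservation, so they are counted by native fluorescence in fresh, unfixed brains. Your definition of complexity rests on primary and secondary branches, which remain measurable after fixation.

First, ask a colleague to relabel the slides. Decide on exclusions, such as a torn dorsal surface or an incomplete projection, before you know which brain is which.

Next, take a confocal stack covering the full depth of each terminal. Use the same objective, voxel size and acquisition settings throughout, and make sure the dimmer specimens can still be followed to their branch tips.

Then trace the primary and secondary branches, applying one written rule for branch order. Record their number and summed length.

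For the Sholl analysis, place the centre at the point where the dorsal projection first divides. Draw concentric circles on the projected tracing at a constant spacing, such as 10 micrometres, until they extend beyond the longest branch. Count the crossings at each radius. Their sum is your complexity score, and the outermost circle crossed indicates reach.

After that, average the two sides wherever both are usable, reveal the genotypes, and compare the groups with one value per brain. Show the individual values, the estimated difference and its uncertainty. Do not treat separate circles as independent samples.

Finally, state the reporter and rearing temperature in your methods, because either may influence how terminals remodel. You have already matched them, along with collection time. If the stunting becomes a central claim, repeat the comparison with cytosolic GFP, using the same fixation and staining procedure.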